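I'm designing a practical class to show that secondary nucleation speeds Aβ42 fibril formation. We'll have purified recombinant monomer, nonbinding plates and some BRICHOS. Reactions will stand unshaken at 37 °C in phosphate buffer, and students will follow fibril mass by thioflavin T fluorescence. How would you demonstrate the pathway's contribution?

The natural demonstration uses a single inhibitor, so ask whether that inhibitor could change your signal by another route and have the change misattributed. BRICHOS can when the signal is membrane permeabilisation. It disarms potent oligomers that are mainly primary, making them seem secondary, and their origin must then be found from timing, seeding and an unrelated inhibitor.

For that confusion to arise, you must be measuring what oligomers do to membranes. Your students will measure fibril mass. In unshaken Aβ42, it is well established that most new fibrils arise by secondary nucleation, and that BRICHOS slows their accumulation by covering the catalytic surfaces.

Use the ordinary inhibitor comparison, then. Run about 3 µM peptide with zero, 0.1 and one equivalent of BRICHOS, and have the class compare the half-times and steepness of the normalised curves.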